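Arginine 267 of the yeast protein Orc4 helps a DNA-binding complex hydrolyse ATP. Swap it for alanine, and you supposedly have a complex that binds normally but can't hydrolyse. In a stringent binding assay, though, ATP no longer strengthens its hold on DNA. You have removed two abilities, and you'll credit everything to one.

Now take a small RNA that uses one patch of bases to pair with two places on a messenger. Mutate the patch, repair the match at only one place, and repression may stay lost. The wrong conclusion is different, since you reject a real pairing, but again one change has broken more than you counted.

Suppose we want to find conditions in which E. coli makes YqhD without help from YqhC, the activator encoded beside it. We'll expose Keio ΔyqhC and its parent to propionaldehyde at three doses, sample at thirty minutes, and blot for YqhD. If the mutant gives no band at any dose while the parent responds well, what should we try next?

Ask what else our one change could have reached. Neighbours on a chromosome can be removed by a single cut, just as two activities can hang on a single residue. Activation is our counterpart of hydrolysis, the intended loss. The ability to encode YqhD is our DNA binding, assumed to survive. And in this particular strain it doesn't, because the deletion takes away the start of yqhD. We could try every aldehyde on the shelf and wrongly declare YqhC indispensable.

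So put the bottles down and look up the construction primers. Mark their homology arms on the genome, and read both strands between them. Then make a deletion well inside yqhC that spares yqhD and its promoter, sequence the junctions, and repeat the original three doses, with a yqhD knockout to show you what true absence looks like.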